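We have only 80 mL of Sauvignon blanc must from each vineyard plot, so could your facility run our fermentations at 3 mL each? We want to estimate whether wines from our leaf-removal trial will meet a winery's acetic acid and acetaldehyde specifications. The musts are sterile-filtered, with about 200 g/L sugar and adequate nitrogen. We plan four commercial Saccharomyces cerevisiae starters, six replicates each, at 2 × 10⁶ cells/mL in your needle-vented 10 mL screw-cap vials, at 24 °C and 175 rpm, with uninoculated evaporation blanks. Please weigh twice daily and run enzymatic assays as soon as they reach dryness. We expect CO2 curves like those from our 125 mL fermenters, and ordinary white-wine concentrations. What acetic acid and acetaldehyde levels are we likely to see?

Four starters with six 3 mL replicates require 72 mL, leaving enough for two blanks. Each vial holds 0.6 g of sugar and should lose about 0.29 g of CO2, which is readily weighed. The blanks correct for evaporation, filtration excludes acetic acid bacteria, and the sugar and nitrogen levels give no reason to expect stress. Normal-looking CO2 curves are therefore plausible.

Oxygen exposure, however, changes with scale. The 7 mL headspace contains about 2 mg of oxygen, equivalent to over 600 mg per litre of must, whereas a winery fermentation receives roughly 10 to 20 mg/L. Not all of it will dissolve, but shaking a shallow layer at 175 rpm transfers it efficiently.

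The roughly 160 mL of CO2 produced will flush the headspace and give protection during vigorous fermentation. That protection is absent during the lag phase and fades near dryness, when air can diffuse back through the needle. With twice-daily weighing, hours of late exposure could precede even a prompt assay.

Both analytes are sensitive to this. Oxygen lets yeast reoxidize NADH without reducing acetaldehyde to ethanol, and later permits ethanol oxidation, favouring accumulation of acetaldehyde and acetate. A few hundred extra milligrams per litre would barely alter the weight-loss curve, and uninoculated blanks cannot reveal a yeast-driven effect.

Ordinary white wines contain around 0.2 to 0.6 g/L acetic acid and 20 to 80 mg/L acetaldehyde. These vials are likely to run higher, possibly severalfold, although the excess cannot be calculated and may vary by starter. Results on this effect differ between laboratories. They could therefore fail wines that would meet specification in the winery.

The trial musts should be held back while the 3 mL method is adapted to exclude air, using nitrogen-flushed vials with one-way vents. That format should first be compared with airlocked 125 mL fermenters on a plentiful, similar must, and used for the plot samples only once both acetic acid and acetaldehyde agree.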